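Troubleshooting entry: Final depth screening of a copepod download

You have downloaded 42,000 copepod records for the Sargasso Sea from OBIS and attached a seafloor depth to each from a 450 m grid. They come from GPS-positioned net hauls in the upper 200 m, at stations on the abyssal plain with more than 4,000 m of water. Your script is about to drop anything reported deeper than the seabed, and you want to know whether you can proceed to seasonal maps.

Diagnosis: The usual filter is suitable here. It causes trouble in mixed compilations dominated by shelf surveys, where it can remove about half of the records with a depth and leave only a few percent of the remainder classed as benthic. The likely reason is that bottom samples sit at the cutoff, so slight errors push them across it. Such compilations need a separately reported check against a coarse depth contour, which may reject well under 1%.

Your hauls, however, stayed at least 3,800 m above the bottom. Ordinary errors in position or bathymetry cannot close that gap.

Action: With both depths positive downward, calculate d = sampling depth − seafloor depth. Drop rows with d > 0, record how many there were, and make the maps.

Verification: Losses are inconsistent between collections, so look at your own count, which should be at or near zero. If it is not, inspect the signs, units and coordinates of the failing rows.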